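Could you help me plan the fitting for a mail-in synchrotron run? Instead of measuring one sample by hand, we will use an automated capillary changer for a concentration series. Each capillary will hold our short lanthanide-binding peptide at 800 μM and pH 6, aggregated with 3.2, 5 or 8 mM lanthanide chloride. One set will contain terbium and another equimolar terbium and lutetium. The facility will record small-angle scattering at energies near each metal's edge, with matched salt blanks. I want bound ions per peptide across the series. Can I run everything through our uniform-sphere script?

Change the script first. With such a peptide in excess terbium chloride, a uniform peptide–metal sphere overstates ions per peptide by about a factor of ten. Matched blanks don't prevent this, because they remove bulk scattering and leave any metal enrichment inside the particles. Your script has to assign all that metal to peptide, whether it is bound or not. Here is what I would do.

1. Put the curves on an absolute intensity scale, and subtract each capillary's blank at each energy.

2. Use the energy dependence near each edge to separate the nonresonant, cross and resonant terms.

3. Rebuild the sphere from a peptide–lanthanide complex, a lanthanide chloride phase containing no peptide, and water. This is the change that matters most, because metal can now be inside the particle without being counted as bound.

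4. For each sample, fit the three scattering terms simultaneously. Let the ions per peptide in the complex vary, along with the density and volume fraction of both solute phases, the particle concentration and the size distribution.

5. Read the stoichiometry from the complex only. Adding the salt phase's metal back in would defeat the purpose of separating it.

Your concentrations and both metal compositions are within the conditions where this model works. For the single-pocket peptide it is known to suit, it gives around two ions per peptide, including ions held outside the pocket. Its agreement with chemical analysis of washed aggregates is established specifically for terbium–lutetium mixtures.

The two solute phases can compensate for each other during fitting, so describe the points in your series as model-based estimates. Put the three-component model into the batch script, and plot the complex's ratio against total lanthanide.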